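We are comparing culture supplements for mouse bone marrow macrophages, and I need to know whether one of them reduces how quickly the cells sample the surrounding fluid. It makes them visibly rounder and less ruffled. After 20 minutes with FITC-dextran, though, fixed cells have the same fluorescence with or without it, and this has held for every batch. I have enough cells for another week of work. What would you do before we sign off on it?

The changed shape suggests an effect on actin, which can drive fluid exit as well as entry. Twenty minutes leaves ample time for both. If your supplement slows the two together, as Latrunculin A does in fly cells, entry could be halved with no difference in final brightness. Whether macrophages respond that way needs testing.

Above all, repeat with an individually timed 1-minute pulse at 1–2 mg/mL. Compensate for weak signal with concentration or detector sensitivity. Include 3, 5 and 10 minutes, keeping total supplement exposure identical.

Then load untreated macrophages for about 2 hours, wash, and chase with or without supplement, taking frequent samples during the first 5 minutes. Neutralize after fixation with 30 mM ammonium chloride, since acidity dims FITC. Call the initial fractional loss per minute k, and keep your shortest pulse below 0.2/k. Prolonged loading can hide fast recycling, so check that control uptake begins linearly.

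An early deficit that closes, alongside better retention, means both processes are impaired. If the short pulses and chases both match, you can sign off.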